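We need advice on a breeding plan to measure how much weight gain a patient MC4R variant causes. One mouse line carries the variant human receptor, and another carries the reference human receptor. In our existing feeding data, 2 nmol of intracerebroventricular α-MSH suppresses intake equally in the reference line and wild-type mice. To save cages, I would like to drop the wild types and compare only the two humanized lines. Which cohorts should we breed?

Keep wild-type littermates, and retest the reference line at much smaller doses before fixing the cohorts. Human MC4R can be less sensitive to α-MSH, yet respond fully to 2 nmol. If your reference mice are already impaired, you would be measuring the variant against an abnormal baseline and could misjudge its effect.

Start with vehicle, 40 pmol and 200 pmol α-MSH, each in 2 µL. The evidence for these amounts is limited, so use a pilot in three- to fivefold steps to place the low dose near the smallest that works in your wild types. Even 200 pmol can conceal the defect. Inject two hours before darkness, record five-hour intake relative to individual baselines, and test the genotype-by-dose interaction. Go lower if all responses are maximal, and follow weight from weaning.

A deficit at the low dose alone indicates reduced sensitivity. In that case, breed all three groups and report the effects of humanization and of the variant separately. Two cohorts become defensible if submaximal responses and growth match closely.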